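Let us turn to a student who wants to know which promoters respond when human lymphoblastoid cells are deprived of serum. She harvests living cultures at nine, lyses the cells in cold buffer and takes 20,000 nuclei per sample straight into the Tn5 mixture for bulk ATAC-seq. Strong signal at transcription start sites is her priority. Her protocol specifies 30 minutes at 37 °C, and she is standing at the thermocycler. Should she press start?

You may remember that promoter work can call for a hotter reaction. That applies to nuclei crosslinked with formaldehyde, where 55 °C can improve start-site enrichment by around half. Now follow her cells through the morning. They went from living culture to lysis to enzyme, so their chromatin is native. In native nuclei, 55 °C lowers the very enrichment she wants. Her protocol is right as written. She should press start, give the starved and control samples the same 30 minutes at 37 °C, and then purify and amplify as usual.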